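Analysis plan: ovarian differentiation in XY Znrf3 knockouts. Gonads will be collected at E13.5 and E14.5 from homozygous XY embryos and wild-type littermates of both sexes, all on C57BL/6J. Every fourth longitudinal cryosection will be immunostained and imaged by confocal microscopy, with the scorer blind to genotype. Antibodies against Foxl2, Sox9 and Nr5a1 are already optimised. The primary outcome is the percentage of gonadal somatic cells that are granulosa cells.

We will add Pax8, thresholded at negative-control background, because feminised Pax8-low supporting-like cells expand in this mutant and appear to extend beyond the rete. Excluding rete and interstitium alone would therefore overcount granulosa cells.

Foxl2-positive cells lacking Sox9 and Pax8 will be termed candidates. For each pole, the centre and the mesonephric border, we will report 100 × candidates / somatic cells alongside the total Foxl2-positive, Sox9-negative percentage. As the panel is unvalidated and no known marker cleanly distinguishes these types, both remain provisional pending single-cell RNA sequencing of individual mutant and control gonads.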